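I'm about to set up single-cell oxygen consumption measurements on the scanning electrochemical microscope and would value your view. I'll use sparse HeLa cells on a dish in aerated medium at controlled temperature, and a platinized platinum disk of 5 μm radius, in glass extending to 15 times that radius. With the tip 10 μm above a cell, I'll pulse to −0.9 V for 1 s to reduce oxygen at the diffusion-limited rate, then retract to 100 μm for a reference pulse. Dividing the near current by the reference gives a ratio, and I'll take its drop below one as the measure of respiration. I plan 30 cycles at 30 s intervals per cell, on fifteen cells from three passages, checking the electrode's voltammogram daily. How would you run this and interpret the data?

What strikes me is the geometry: your glass face is 150 μm across and only two electrode radii above the cell. Would a short pulse escape the resulting hindrance to diffusion? In one second oxygen diffuses roughly 50 μm, well beyond the gap, so it won't. Even allowing for oxygen passing through the cell, with the dish a little further down, I'd expect the near current to fall by roughly 10–25%, while the reference is barely affected.

How does respiration compare? A HeLa cell uses a few times 10⁻¹⁷ mol/s, whereas your tip draws roughly 10⁻¹⁴ mol/s. So the cell should change the current by a few tenths of a percent at most. Your ratio will sit well below one even over a dead cell, and differences between cells will mostly reflect height and shape. Repeated cycles and daily voltammograms won't remove that bias.

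I'd first record approach curves over bare dish, and set the gap over cells independently with a cell-impermeant mediator. Then I'd measure each cell before and after rotenone plus antimycin A, at the same gap, with vehicle additions as controls. The rise in ratio after inhibition is your respiratory signal, which a diffusion model of that geometry could convert into a rate.

Even then, a micrometre of drift shifts the current by roughly 1%, so pilot this before committing to fifteen cells. If inhibition is lost in the noise, move to a much smaller tip or confine cells in microwells.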